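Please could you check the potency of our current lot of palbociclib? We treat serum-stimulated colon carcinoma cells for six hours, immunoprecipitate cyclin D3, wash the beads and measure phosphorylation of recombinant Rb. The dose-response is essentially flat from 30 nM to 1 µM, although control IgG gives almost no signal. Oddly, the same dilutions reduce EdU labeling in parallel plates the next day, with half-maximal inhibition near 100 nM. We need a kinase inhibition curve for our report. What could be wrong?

Your lot is probably fine, given EdU inhibition near 100 nM. Brief palbociclib treatment can leave cyclin D3-bound CDK4 with its activating T172 phosphorylation intact, so the kinase works normally once the reversible drug washes off the beads. Higher doses are unlikely to help.

1. Immunoprecipitate from untreated cells, split the washed beads and add 1 nM to 10 µM drug directly, with matched DMSO. Preincubate for 15 minutes, then add Rb and fixed ATP (say 50 µM, which you should report), keeping the reaction linear.

2. If that curve is also flat, suspect resistant p27-bound complexes or coprecipitated CDK2. Use recombinant cyclin D3-CDK4 or CDK6 instead, expecting an IC50 around 10 to 20 nM at low ATP. A second lot alongside gives the best potency check.

For a cellular curve, blot phospho-Rb S780 against total Rb after your six-hour treatment. Activity in p21 pull-downs may fall too, but is only supporting evidence.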